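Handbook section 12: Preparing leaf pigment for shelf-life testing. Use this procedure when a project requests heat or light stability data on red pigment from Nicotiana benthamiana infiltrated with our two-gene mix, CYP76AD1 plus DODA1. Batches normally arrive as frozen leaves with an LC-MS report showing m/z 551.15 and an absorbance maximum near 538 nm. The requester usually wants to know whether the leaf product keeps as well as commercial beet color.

1. Log the batch as "probable gomphrenin I, unconfirmed." The mix contains no glucosyltransferase, and the host probably glucosylates betanidin at position 6, whereas betanin is the 5-O-glucoside. Calling it betanin could attach every stability result to the wrong molecule. Confirmation is required because supporting evidence is sparse and the host enzyme is unknown.

2. Set out both gomphrenin I and betanin references. The incoming report cannot distinguish them, since they share that mass and absorb in the same region. Gomphrena globosa flowers supply gomphrenin I, and beetroot extract marks betanin and isobetanin.

3. Request several leaves and harvest dates, because composition varies. Ask also for uninfiltrated tissue to reveal background, and tissue coexpressing a betanidin or cyclo-DOPA 5-O-glucosyltransferase, which should contain betanin and practically no gomphrenin I.

4. Extract frozen powder on ice at 10 microliters per milligram, using 50% methanol, 1 mM ascorbic acid and 0.5% formic acid. Cold and ascorbate limit degradation.

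5. Run a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid. Adjust it if the references overlap, because an unresolved match proves nothing.

6. Inspect m/z 551.1 for glucosides and 389.1 for betanidin, treating coeluting 389 as a likely fragment. Check 470 nm and m/z 340.1 too, because vulgaxanthin I can contribute to the color.

7. Assign identity by retention time and confirm it with a separate spike of each reference. Accept the one that increases the peak without dividing it. This step determines the name on the stability report.

8. Release the batch under its confirmed name. If it is gomphrenin I, tell the requester that the comparison with beet involves different compounds as well as different sources. If they need betanin, remake the batch with a 5-O-glucosyltransferase, which should also provide considerably more material.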